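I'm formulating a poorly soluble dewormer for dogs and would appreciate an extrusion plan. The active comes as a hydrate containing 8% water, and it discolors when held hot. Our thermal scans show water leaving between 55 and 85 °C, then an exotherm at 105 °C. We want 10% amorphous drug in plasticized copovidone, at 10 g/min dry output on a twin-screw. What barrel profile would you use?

Most formulators would premix the powders and turn up the heat until the strand cleared. That could squander your hydrate's advantage. Its exotherm suggests temporary disorder after water loss, and in a premix it may reorder before the copovidone can accept it.

Instead, fully melt copovidone and plasticizer in the upstream barrel, then cool them to about 70 °C before the drug enters. Verify that with a melt probe, and keep the rest of the line there. Copovidone will need substantial plasticizing, so first check that you can reach roughly 1,000–10,000 Pa·s with acceptable torque.

Use another feeder to add the undried hydrate at 10 × 0.10 / (1 − 0.08) = 1.09 g/min, against 9 g/min of carrier. It should meet a 90° kneading block straight away, with long-pitch conveying afterward.

Support for this approach is limited to carbamazepine in one matrix. Run your anhydrous form the same way and compare both by polarized light microscopy. Answer leftover crystals with stronger mixing or less drug first, and test moisture, release and stability separately.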